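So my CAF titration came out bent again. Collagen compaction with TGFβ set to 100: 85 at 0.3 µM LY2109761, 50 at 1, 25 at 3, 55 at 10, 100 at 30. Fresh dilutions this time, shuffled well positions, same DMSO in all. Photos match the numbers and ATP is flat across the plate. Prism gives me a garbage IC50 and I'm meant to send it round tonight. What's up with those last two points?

Those points look real. LY2109761 can give a U-shaped response: low micromolar doses suppress remodelling, while high doses drive it through MEK/ERK, even without TGFβ, with SMAD silent and cells viable. That effect is probably off-target and is my best bet, though it needs confirming in your CAFs. Your checks make layout, solvent, measurement error and toxicity unlikely. Precipitation is the runner-up, although limited solubility usually gives a plateau rather than a complete reversal. Prism fails because a standard sigmoid can't turn back up.

Tonight, show all five points without a fitted curve and write: "LY2109761 reduced compaction to 50% of the TGFβ control at about 1 µM and 25% at 3 µM. Inhibition reproducibly reversed at 10 to 30 µM with unchanged ATP, possibly through an off-target effect. No IC50 was fitted because the response is biphasic." Three descending points won't support a four-parameter fit.

Next, run 3, 10 and 30 µM with and without TGFβ, measuring compaction, phospho-SMAD2 and phospho-ERK against total ERK. If the drug alone drives compaction and SMAD2 stays suppressed, test whether a nontoxic dose of the MEK inhibitor PD0325901 removes it. If it doesn't, I'd look at phospho-myosin light chain. If phospho-SMAD2 returns, suspect lost exposure and check for crystals. Include cell-free gels at 30 µM to catch any direct effect on the collagen.

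For routine inhibition, stay around 2 to 3 µM. For a proper IC50, use eight doses from 0.01 to 3 µM plus a no-TGFβ baseline. If the rebound still hides the lower plateau, switch to an unrelated ALK5 inhibitor such as SB525334, and titrate that too.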